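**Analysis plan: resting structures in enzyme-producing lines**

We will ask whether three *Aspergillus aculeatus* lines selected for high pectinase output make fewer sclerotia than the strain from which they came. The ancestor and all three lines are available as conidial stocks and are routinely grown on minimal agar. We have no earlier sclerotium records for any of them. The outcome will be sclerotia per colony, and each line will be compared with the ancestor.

**Medium selection.** A reduction can be detected only where the ancestor forms sclerotia, and routine agar may give zeros throughout. Malt extract agar with 1% (v/v) Triton X-100 induces them in *A. niger*. Because that result may not carry over to this species, we will first grow the ancestor on malt extract agar with and without the detergent. We will not supplement minimal agar, on which Triton has failed in bench use with *A. niger*.

**Decision rule.** A response on Triton alone selects those plates, while ample sclerotia on both allows plain agar. With no response, we will try 1% Triton in potato dextrose or oatmeal agar and defer the comparison until the ancestor responds.

**Measurement.** Plates will receive about 25–100 conidia, at matched density, and be incubated at 30°C. Colony size and sclerotia per separate colony will be recorded on days 6 and 14.

**Comparison.** Each of three independent runs will include the ancestor on the same batch. We will calculate differences within runs, interpreting zeros only for adequately growing lines whose ancestor control responded.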